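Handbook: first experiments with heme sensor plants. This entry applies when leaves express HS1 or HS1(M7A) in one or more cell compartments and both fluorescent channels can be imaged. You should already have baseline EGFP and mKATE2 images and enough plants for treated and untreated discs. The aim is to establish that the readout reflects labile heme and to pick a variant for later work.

1. Build your controls around the leaf's own heme synthesis. This choice matters most. A hemin soak without surfactant may produce no detectable signal change anywhere, including the cytosol. Poor entry is the likely, though unproven, reason, so never discard a sensor on that result.
2. Cut discs from leaves of matching age. Young leaves show more labile heme, particularly in plastids.
3. Give one set 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, and keep it dark for about 24 hours. Cells turn this precursor into heme, which quenches EGFP.
4. Give another set 0, 125, 250 and 500 µM gabaculine for 24 hours, extending the range if needed. It inhibits ALA production, so heme drops and EGFP brightens.
5. Image the cytosol, plastids and mitochondria. Nuclei respond too weakly to either compound to serve as a test.
6. Sum each channel within a region and divide EGFP by mKATE2. Compare only with the mock for the same variant and compartment, because baselines differ.
7. Pass the sensor if ALA lowers the ratio, gabaculine raises it, and the baseline is unrelated to expression level. Together these make an artifact unlikely. Total extractable heme need not follow, because it can hold steady while the labile pool moves.
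8. Keep the variant with the clearer dose response. This is often HS1, so lower affinity is no automatic advantage.
9. If you try delivering hemin, include ALA in parallel and demand a cytosolic shift against matched vehicle. Surfactants are an untested fix, and extracts cannot prove entry because they include hemin stuck to the surface.

Report relative changes only. This guidance rests on a small amount of leaf work, and findings differ between laboratories, so confirm both dose responses in your own material, especially for roots or cultured cells.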